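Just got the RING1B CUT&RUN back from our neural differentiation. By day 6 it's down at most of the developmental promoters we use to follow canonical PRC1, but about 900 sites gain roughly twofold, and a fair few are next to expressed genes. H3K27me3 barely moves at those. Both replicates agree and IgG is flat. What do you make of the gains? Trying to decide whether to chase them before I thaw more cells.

My best bet is variant PRC1. RING1B is shared by canonical and variant complexes, and the RYBP/YAF2 forms bind independently of H3K27me3, often near expressed genes. I'd give the gains one focused experiment, after two checks on your existing data:

1. Check the scaling. If the big Polycomb domains lose reads, library-size normalization can make steady sites look twofold higher. Use your spike-in if you have one, or rescale to background bins as a rougher check.
2. Check whether the sites simply open by day 6, using ATAC data if available. Flat IgG makes accessibility bias less likely, but sparse IgG libraries can miss it. Gains at only a subset of opening sites would be reassuring.

If they hold up, thaw enough for days 0 and 6 and run RING1B, RYBP, H2AK119ub1 and a canonical subunit such as CBX2 or PHC2, with spike-in. Avoid relying on CBX7 alone, since it falls as pluripotent cells differentiate. RYBP rising without the canonical subunit would support variant PRC1. Flat H2AK119ub1 wouldn't exclude it, because AUTS2-containing PRC1 at active neural genes has little ubiquitination activity.

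Collect RNA from the same wells, and freeze spare cells for PCGF1, PCGF3/5 and PCGF6 follow-up. If neither partner tracks the gains, try a second RING1B antibody before going further.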